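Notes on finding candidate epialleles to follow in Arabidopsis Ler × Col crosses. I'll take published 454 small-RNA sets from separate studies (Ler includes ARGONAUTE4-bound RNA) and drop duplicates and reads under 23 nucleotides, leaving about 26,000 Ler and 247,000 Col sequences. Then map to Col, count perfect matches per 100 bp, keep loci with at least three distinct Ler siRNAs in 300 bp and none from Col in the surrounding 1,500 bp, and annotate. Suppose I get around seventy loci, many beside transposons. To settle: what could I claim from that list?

Presence-versus-absence screens rely on the library showing absence being deep enough, and yours runs in the favourable direction. Three siRNAs sounds thin, but Col is 9.5 times deeper, so equal representation would predict roughly 28 Col sequences. Put another way, if a shared locus yields just three sequences, the chance that all come from Ler is about 0.001. Even ten thousand such sparse loci would give only about nine false hits, and your wider Col window makes the filter stricter. Sampling is unlikely to explain seventy.

The comparison also assumes that both libraries sample the same RNA class. AGO4 purification enriches 24-nucleotide siRNAs, but these already dominate distinct Arabidopsis small RNAs of 23 nucleotides or more, and removing duplicates limits amplification bias. Preparation or tissue would need to skew a locus roughly tenfold to erase it from Col. That could explain some entries, but probably not most.

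Finally, mapping to Col assumes shared sequence. Perfect matching loses divergent Ler loci, which mainly shortens your list, while repetitive siRNAs could originate from another Ler copy, so flag those that map more than once.

You could claim about seventy credible candidates for Ler-enriched siRNA targeting, with transposon proximity consistent with RNA-directed DNA methylation. I would expect many to hold up, although the list is incomplete and says nothing about Col-specific loci. Before calling them epialleles, compare siRNAs, bisulfite methylation and local sequence in matched parental tissue, then follow the confirmed differences through your crosses.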